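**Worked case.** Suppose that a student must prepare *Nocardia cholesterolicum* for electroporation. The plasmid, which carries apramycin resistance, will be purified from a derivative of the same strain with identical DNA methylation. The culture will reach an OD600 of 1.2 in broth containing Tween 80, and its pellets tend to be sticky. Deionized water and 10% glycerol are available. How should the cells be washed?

**Solution.** Restriction of foreign DNA is the obvious concern, but this plasmid already bears the host's methylation pattern.

The more useful clue is that adhesive cells must pass through several washes and then be treated individually. Any condition that encourages them to cohere probably puts part of the population beyond the treatment's reach, however standard that condition is for other species.

Here the customary condition is cold. Ice-cold washing can clump *N. cholesterolicum*, probably limiting both contact with plasmid and uniform exposure to the pulse. A student following convention could therefore be left with nearly empty plates. This response cannot be deduced from the behaviour of relatives, and the evidence for it is confined to one strain.

Room-temperature washes are the better starting point, since they tend to give fewer clumps and many more transformants. Pellet the uniced culture at 2,400 × g for 10 minutes at 15 °C. Give three water washes and one glycerol wash, all at room temperature, judging each by how evenly the pellet disperses. Take up the cells from 100 mL in 0.75 mL of 10% glycerol, transfer them to ice, and use them at once.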